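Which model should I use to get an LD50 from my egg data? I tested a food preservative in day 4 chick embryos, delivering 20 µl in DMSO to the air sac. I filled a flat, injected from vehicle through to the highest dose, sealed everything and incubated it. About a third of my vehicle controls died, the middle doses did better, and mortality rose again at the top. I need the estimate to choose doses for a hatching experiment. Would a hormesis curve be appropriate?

At day 4 the embryo floats at the top of the yolk, so in an upright flat it sits directly under the DMSO you added. Even a few minutes like that reportedly raises mortality. Your controls waited longest, which could produce the apparent benefit of the middle doses. Because dose and waiting changed together, neither a hormesis curve nor a correction for control mortality can give a trustworthy LD50.

Repeat the experiment with randomised eggs and interleaved doses, melting the paraffin beforehand. **Inject one egg, seal it and put it on its side within seconds. Only then reach for the next.** Keep them horizontal in the incubator too, with no standing period for absorption.

This advice comes from bench experience, and the size of the effect is unknown, so pilot vehicle against uninjected eggs first. Hope to lose no more than about a tenth by day 18. If losses stay high despite quick placement, look for punctured membranes, then reduce the volume. Fit your LD50 to the new run.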